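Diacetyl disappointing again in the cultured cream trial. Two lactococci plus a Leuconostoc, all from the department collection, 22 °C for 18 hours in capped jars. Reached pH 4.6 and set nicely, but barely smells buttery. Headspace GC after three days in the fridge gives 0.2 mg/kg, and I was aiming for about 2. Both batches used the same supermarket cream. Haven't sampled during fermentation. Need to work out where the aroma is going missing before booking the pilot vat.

My best bet is that diacetyl is being made and then reduced to acetoin and butanediol, which contribute little aroma. Leuconostoc is good at this once citrate runs out, and three days in the fridge gives it time. A single late measurement can't distinguish that from poor production, though.

The next possibility is weak citrate use. Your lactococci may not be biovar diacetylactis, and citrate uptake is usually plasmid encoded, so collection strains can lose it while acidifying normally. Cream also has limited citrate, and capped jars restrict the oxygen that helps turn the precursor, acetolactate, into diacetyl.

Run one small trial with four treatments: your current recipe, the same without Leuconostoc, one with 0.15 to 0.2% added trisodium citrate, and one with citrate plus stirring in air. Use a separate jar for each sample, at 0, 8, 12 and 18 hours and after one and three days cold. Measure pH, diacetyl, acetoin and citrate, using an enzymatic kit for the last. Meanwhile, streak each strain on Kempler and McKay agar, where citrate users turn blue.

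If diacetyl peaks and falls, chill rapidly near the peak and reduce or omit the Leuconostoc, watching for a green, yoghurt-like note because it also removes acetaldehyde. If citrate barely drops, bring in a verified diacetylactis strain. If citrate disappears and acetoin rises without much diacetyl, extra citrate with aeration is the most promising fix. Should none of these get you close, buy a commercial high-diacetyl starter, or add starter distillate if the product allows it.

Watch your headspace temperature, because heat converts acetolactate to diacetyl in the vial and can create a false peak in young samples. Equilibrate at around 40 °C, analyse promptly and calibrate in cream, since the matrix affects recovery. Book the vat once two jar batches hold near 2 mg/kg on day three.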